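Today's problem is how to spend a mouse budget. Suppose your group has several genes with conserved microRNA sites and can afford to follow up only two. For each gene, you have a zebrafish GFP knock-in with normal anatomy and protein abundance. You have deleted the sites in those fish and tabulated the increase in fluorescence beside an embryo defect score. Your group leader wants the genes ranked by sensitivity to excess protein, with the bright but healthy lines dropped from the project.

Before you rank anything, ask what those embryos have an excess of. It is a fusion protein, and GFP may cost each of your proteins a different share of its activity. A modest loss can leave both the fish and the blot looking normal. It can also keep a derepressed protein below the level of activity that causes harm. Your ranking could partly reflect tag damage, and you might discard your best candidate.

So the defect column has to come from untagged fish carrying the same deletions. The fluorescence column still comes from the knock-ins.

How do you get there? First, inject both backgrounds and retain both parental lines. You cannot realistically breed a tag away from the UTR beside it. Cut out the sites precisely, individually and in combination, because sites can cover for one another and larger deletions can remove positive elements.

Second, calculate fold derepression as mutant fluorescence over tagged-parent fluorescence, with background subtracted from each, in matching cells and stages. Verify by RT-qPCR that the transcript responds similarly in both backgrounds.

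Third, pilot a few tolerable rearing temperatures, and grade tagged and untagged embryos together. If derepression matches but tagged embryos fare better, suspect the tag. Follow up by measuring a direct target in the two parents.

Fourth, before dismissing any site, remove a parallel repressor and compare with that mutant alone. Should the combination be lethal, keep it with a rescuing transgene and score offspring that do not inherit it.

Now you can rank. We know this masking from one tagged worm protein, so I cannot tell you how many genes will move. You may trust a knock-in's score where a moderate allele gives the same result in both backgrounds. A devastating allele won't settle it, since enough weakened protein causes defects too.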